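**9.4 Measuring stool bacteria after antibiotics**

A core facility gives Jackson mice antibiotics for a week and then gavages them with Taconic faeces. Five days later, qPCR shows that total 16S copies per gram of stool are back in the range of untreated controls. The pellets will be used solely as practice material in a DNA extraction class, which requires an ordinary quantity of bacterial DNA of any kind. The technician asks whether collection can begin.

Collection can begin, because total 16S qPCR measures the property that the class needs.

The same reading misleads when it is offered as proof that a donor community has established. Bacterial load returns within days of stopping antibiotics, even without a transfer, whereas a gavaged community takes about a week to resemble its source and sometimes never does. An experiment that depended on Taconic organisms would therefore need sequencing and, if time were short, co-housing with donors.

Here, however, bacterial DNA of any kind will serve. It makes no difference whether it comes from donor organisms, rebounding natives or a mixture, so neither a faster transfer nor a marker analysis would change the decision.

Proceed with the routine checks. Confirm that the samples fall within the standard curve, that extraction blanks lie far below them and that a diluted extract shows no sign of inhibition. Then collect fresh pellets, weigh them and freeze them. Record that their bacterial load was normal, without describing them as a Taconic community.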